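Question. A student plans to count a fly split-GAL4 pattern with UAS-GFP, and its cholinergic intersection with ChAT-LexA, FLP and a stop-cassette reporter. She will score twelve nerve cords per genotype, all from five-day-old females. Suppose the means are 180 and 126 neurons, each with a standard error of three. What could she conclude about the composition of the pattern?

Model answer. Variation between flies is the obvious concern, but a gap of 54 cells dwarfs these standard errors.

The more important feature is that the proposed numerator and denominator come from separate genotypes, read out by separate reporters. A ratio is a proportion only when everything counted above the line also belongs below it. Precise totals cannot establish this, since they say nothing about the identity of what was counted.

It is tempting to call the pattern 70% cholinergic, with 54 other neurons. However, flip-out intersections can apparently label many cells outside the counted parent pattern. Any such cells among the 126 would inflate the percentage and shrink the remainder. The cause is unknown, and the evidence is too limited to supply a correction factor.

She can therefore conclude only that the intersection labels fewer neurons. Being smaller does not make it a subset, and neither 70% nor a remainder of 54 is justified. She should report each count with its genotype, spread and sample size.

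To go further, she should count the GABAergic and glutamatergic intersections under matched conditions and add all three. A sum exceeding 180 beyond counting error indicates overlap, outside cells or both, and GABA staining of each intersection helps to test overlap. A matching sum would not prove nesting, because missed cells can offset extra ones. For the cholinergic fraction itself, she should use ChAT in situ hybridisation in the parent genotype, dividing double-positive cells by all GFP-positive cells in each animal.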